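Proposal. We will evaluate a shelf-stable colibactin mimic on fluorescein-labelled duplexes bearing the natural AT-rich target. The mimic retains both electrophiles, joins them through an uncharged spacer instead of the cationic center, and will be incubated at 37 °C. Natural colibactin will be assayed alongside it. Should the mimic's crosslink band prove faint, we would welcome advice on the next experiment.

Review. You have changed a part that reads DNA while keeping a single test sequence. When one group both welcomes some sites and turns others away, removing it can put the rejected sites ahead.

The cationic center probably does this, through attraction to AT-rich grooves and collision with guanine amino groups. A faint band might be reported as low reactivity when the mimic simply reacts elsewhere.

Its preference could be inverted, as happens with one neutral analog, although the linker isn't proven solely responsible. Before raising the dose, run both agents on matched single-site duplexes with single and double GC substitutions, especially at the center. Match pH where possible, stay below saturation on each agent's best substrate, and compare rankings within agents. Strong GC-centered crosslinking beside a faint native band would show an active compound that is unsuitable for modelling colibactin's specificity.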